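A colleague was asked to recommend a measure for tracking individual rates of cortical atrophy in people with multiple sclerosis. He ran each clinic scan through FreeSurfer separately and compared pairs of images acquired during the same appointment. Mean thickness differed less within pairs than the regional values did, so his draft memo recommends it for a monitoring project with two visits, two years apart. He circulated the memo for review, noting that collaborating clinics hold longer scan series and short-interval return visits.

Sent as it stands, the memo would mistake a repeatable thickness value for a reliable rate of change. Small error helps only in relation to how much patients truly differ in their rates, and averaging the cortex reduces both. In healthy adults the reductions are similar enough that mean thickness lands around the typical region, or modestly ahead. Patients may behave differently, so the recommendation needs its own calculation.

The images should first be rerun through the longitudinal stream. Independent processing can cost a couple of tenths on a reliability scale of zero to one.

The missing quantity is slope variance, S. He should obtain it from similar patients who have at least four scans covering more than four years. After adjusting for nonlinear age trends, sex and scanner, he should fit each patient's slope in percent per year and take the variance. Remaining noise makes this a little high, while dropout among the sickest makes it low.

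His error estimate also needs replacing, because images from one appointment can share errors that vanish on subtraction. Error variance, E, should be half the variance of percentage differences between visits days to weeks apart.

Each measure's reliability is then S/(S + E/T). To get T, subtract the mean scan time from each scan time, square the results and add them. Since T is common to all measures, S/E alone sets their order, and the memo should show both components.

That order may change with the data source, so he should recompute it using different clinics for S and E. He should also check E/T against squared slope standard errors in patients with three or more visits. The formula assumes straight-line change and independent errors, and relapses or treatment changes could upset linearity.

Above all, he should question the schedule. Two years gives T = 2, whereas four gives T = 8. Quartering the noise term is likely to matter more than which thickness measure he recommends.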